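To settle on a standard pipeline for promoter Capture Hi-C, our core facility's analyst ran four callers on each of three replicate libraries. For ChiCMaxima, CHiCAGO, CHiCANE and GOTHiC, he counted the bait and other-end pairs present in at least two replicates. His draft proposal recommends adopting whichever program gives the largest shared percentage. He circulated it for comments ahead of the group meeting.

This criterion will probably select GOTHiC without establishing that it finds better loops. Its exact agreement approaches one half, against less than one tenth for ChiCMaxima, but its calls can coincide with active chromatin least often. Counting identical pairs also undersells every caller, because thin sampling moves recurring peaks by several fragments.

The analyst should calculate, bait by bait, the distance from each call to its nearest counterpart in each other replicate. Those distances should set a matching tolerance, with 20 kb as the first choice. He should apply one rule to all four programs and tabulate exact and tolerant rates with explicit denominators. All should rise, although such matches cannot single out an enhancer.

Next he should assess CTCF, H3K27ac and H3K4me1 enrichment, dividing the share of called other ends on peaks by the share of all mappable non-bait fragments on peaks. This gives indirect evidence of quality. Labs disagree, particularly over whether CHiCAGO or ChiCMaxima reproduces better, so the recommendation should rest on these checks of the facility's own libraries.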